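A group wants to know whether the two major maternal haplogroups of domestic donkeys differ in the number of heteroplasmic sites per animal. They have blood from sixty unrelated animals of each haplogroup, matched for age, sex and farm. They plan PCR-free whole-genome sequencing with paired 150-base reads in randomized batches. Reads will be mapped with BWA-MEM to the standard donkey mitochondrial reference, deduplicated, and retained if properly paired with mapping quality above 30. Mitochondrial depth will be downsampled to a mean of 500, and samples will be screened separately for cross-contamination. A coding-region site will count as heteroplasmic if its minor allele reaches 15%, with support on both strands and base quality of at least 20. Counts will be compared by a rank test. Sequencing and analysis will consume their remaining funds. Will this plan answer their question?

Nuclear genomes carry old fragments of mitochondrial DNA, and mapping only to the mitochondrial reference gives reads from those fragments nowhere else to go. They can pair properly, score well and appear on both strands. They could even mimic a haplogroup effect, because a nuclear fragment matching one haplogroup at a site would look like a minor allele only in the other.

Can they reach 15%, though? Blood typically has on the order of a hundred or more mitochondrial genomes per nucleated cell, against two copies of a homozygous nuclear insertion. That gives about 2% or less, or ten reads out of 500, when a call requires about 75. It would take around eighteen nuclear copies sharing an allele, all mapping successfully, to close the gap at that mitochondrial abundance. This estimate assumes that true mitochondrial reads survive mapping equally well in both groups. Do they, when the reference belongs to just one haplogroup? Their modest divergence would suggest so, but limited experimental evidence indicates otherwise. Animals from the more distant lineage can gain many false mixed sites despite high depth, strict mapping quality and a 15% threshold. Loss of true reads in divergent stretches may raise the share of nuclear fragments, although that explanation is untested and the size of the effect may depend on the pipeline.

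Because the error follows haplogroup, matching and randomization cannot remove it, and the rank test could report it as biology. The plan is therefore not reliable as written.

I would keep the sequencing, choose a complete, good-quality reference for each haplogroup, and map every animal to both with identical settings. If each group shows more mixed sites on the other's reference, that reveals the bias. The comparison itself should use only each animal's counts against its own lineage's reference. Some remaining calls may still be nuclear in origin, but this addresses an error that could manufacture their whole result, and it costs only computing time.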